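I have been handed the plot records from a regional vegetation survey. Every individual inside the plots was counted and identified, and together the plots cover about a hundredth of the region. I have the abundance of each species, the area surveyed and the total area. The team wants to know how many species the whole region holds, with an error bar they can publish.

First, I must build the error bar from what was actually sampled: s species, n individuals and area a, within regional area A. Fisher's species-count variance levels off at α ln 2, where α is the logseries diversity parameter. Evaluated at regional size, it forgets that we left 99% unvisited. The real standard error will be about three to five times larger, even if the logseries holds.

I'll check for roughly two singletons per doubleton and run a chi-squared test of fit. Then I'll solve s = α ln(1 + n/α), set ω = aα/n, and estimate S = α ln(1 + A/ω). With U = S − s, x = a/(a + ω) and X = A/(A + ω), I need:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

That covers chance variation in the unseen species plus parameter uncertainty. I'll report S ± 1.96√Var(S) as conditional on the model, because it omits clumping and field validation extends only to doubling the area.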